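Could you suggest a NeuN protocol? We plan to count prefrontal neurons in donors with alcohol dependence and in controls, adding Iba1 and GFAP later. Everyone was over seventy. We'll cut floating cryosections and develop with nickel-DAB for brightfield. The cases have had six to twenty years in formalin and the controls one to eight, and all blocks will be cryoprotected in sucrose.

Lipofuscin autofluorescence is the usual fear in elderly brain, but it won't affect brightfield. I'd look instead at your reliance on binding in unequally treated samples. A label misses whatever it cannot reach. The membrane protein mouse TMC1, for instance, reaches the cell surface yet takes up little surface label, probably because the reactive groups are tucked away.

Your cases' extra years of crosslinking probably obscure NeuN, and you could blame alcohol for the missing neurons.

Pick an antibody shown to work in old material, without trusting clonality. Of two Abcam monoclonals, rabbit ab177487 stains at one year but can go nearly blank from five, while mouse ab104224 can last to twenty. Reports are mixed, so confirm this at both ends of your fixation range. Give sections 20 minutes in pH 6.0 citrate in boiling water, then ab104224 at 1:5,000 for 18 hours. Finally, model fixation years separately for every stain, because NeuN, Iba1 and Nissl can fall while GFAP climbs.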